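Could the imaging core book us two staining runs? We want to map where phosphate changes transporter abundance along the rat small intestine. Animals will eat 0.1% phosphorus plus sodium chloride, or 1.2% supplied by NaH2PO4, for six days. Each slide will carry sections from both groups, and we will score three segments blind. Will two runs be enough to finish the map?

Staining variation between runs would be the obvious concern, but having both groups on every slide covers that.

Before booking, consider that your treatment adds more than the property you're mapping. Side effects of delivery get assigned to the intended action whenever controls escape them. In gene editing, simply directing a nicking enzyme to a gene can lower its protein, for unknown reasons, and so exaggerate the editing.

Your equivalent is the acid from dihydrogen phosphate, which sodium chloride cannot mimic. Intestinal uptake can rise with acidic high-phosphate feeding, but that hasn't been reproduced at matched pH. Findings vary between labs and the cause is uncertain, so we can only suspect that your map would include formulation effects.

Please book for three groups to check. Make the extra diet with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, adjust it and the base to pH 7.2 in water slurries, and balance cations across all three. Build the phosphate map from that matched pair, and save fresh tissue for uptake, since abundance may not track transport.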